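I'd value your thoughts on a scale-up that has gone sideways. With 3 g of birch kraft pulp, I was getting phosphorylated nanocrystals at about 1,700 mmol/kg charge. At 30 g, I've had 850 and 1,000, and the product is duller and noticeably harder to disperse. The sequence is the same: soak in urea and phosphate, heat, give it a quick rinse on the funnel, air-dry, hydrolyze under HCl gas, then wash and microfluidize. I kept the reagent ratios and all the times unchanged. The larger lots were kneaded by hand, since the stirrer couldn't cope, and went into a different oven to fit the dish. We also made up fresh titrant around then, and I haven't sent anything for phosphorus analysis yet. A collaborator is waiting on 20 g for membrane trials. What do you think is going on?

My best bet is undercuring, since a thicker load stays wet and cool for longer.

- Dry thin layers to constant weight, then time the cure from when a thermocouple in the pulp reaches temperature.
- Kneading may distribute reagents unevenly, so mix in stirrable portions.
- A quick rinse of 30 g may leave urea that hinders hydrolysis and discolours the product. Unwashed, undercured pulp blackens irreversibly in HCl gas, though it's uncertain whether traces of residue explain mere dullness. Reslurry and wash to low, steady conductivity before HCl, and see whether the colour improves.

First, retitrate a good sample or standardize the titrant, though it can't explain poor dispersion. Then titrate thoroughly washed centre and edge samples before HCl. A low centre suggests slow drying, uniformly low values the oven, scatter the mixing, and normal values the rinse.

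For your collaborator, run parallel 3 g lots in the original oven and pool those that pass.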